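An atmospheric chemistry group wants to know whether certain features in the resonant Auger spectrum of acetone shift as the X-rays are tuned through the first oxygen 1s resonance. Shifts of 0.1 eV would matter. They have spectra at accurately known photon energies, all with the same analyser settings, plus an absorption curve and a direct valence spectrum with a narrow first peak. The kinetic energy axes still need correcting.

**1. Can they simply pin the first peak of every spectrum to the adiabatic ionisation energy?**

They can do so only if the origin remains clearly identifiable. Nuclei move in the core-excited state, so decay can populate quite different vibrational levels from direct ionisation. The first visible peak may then be an excited level. Typical spacings imply kinetic energies too high by one to a few tenths of an eV, and because this error varies with photon energy, it could imitate the shifts they seek. Matching onsets or imposing the direct vibrational spacings cannot reliably rescue a band whose edge and progressions have changed.

**2. How should they choose and use a reference?**

They should find the band that best keeps its shape. First, they calibrate the direct spectrum on its adiabatic origin. Next, they superimpose each isolated one-hole band on its direct counterpart at every photon energy, with resolution matched and height and offset free. They choose the least changed band with a recognisable peak, checking that it stays measurable, since orbitals with little density on oxygen give weak resonant bands.

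That peak receives the binding energy of the same feature in the direct spectrum, BE_ref, which need not be the band's adiabatic energy. Finally, they measure its position, KE_ref, in each spectrum and add Δ = (hν − BE_ref) − KE_ref to all kinetic energies.

**3. How can they tell whether it worked?**

Experience with this approach is thin, so their own checks matter. If Δ rises and falls with the absorption curve, the reference is probably moving. No distorted band should extend below its adiabatic binding energy, apart from broadening and hot bands. Their uncertainty must cover the precision of BE_ref and any remaining change of shape. Should every band prove unstable, they need a calibrant gas or off-resonance spectra recorded with identical analyser settings.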